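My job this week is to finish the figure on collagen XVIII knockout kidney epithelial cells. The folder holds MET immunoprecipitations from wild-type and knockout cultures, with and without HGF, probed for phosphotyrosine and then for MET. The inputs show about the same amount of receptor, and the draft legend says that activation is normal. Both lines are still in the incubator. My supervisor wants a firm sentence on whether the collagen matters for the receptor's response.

I cannot sign off on that legend yet. Without the collagen, a different share of MET might sit where HGF can bind it, masking a changed response despite matching inputs.

I will repeat the experiment, surface-biotinylating untreated companion dishes and blotting their streptavidin pull-downs. MET over a steady surface loading control gives me S. Phospho/total minus vehicle gives R. After scaling both to wild type, I will take R/S per replicate, multiplying by relative total MET if that differs. My figure will show overall phosphorylation, surface MET, and phosphorylation per surface receptor.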